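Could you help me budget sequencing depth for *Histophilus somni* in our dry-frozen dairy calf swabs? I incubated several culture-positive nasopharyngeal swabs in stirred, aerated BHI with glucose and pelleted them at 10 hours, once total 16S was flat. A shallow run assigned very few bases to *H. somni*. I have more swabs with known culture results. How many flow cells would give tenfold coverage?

Budgeting from those pellets could overstate your needs severalfold. *H. somni* can grow in this broth despite its usual CO₂ and supplement requirements, but it tends to peak near 14 hours, after total 16S flattens. That timing has limited support, so check it. Sample known-positive and known-negative cultures at zero and every two hours from 8 to at least 16, and plot *H. somni* qPCR separately for each group. Sequence pellets from the positives' peak. The bases needed per sample are then 10 × genome size ÷ the fraction of bases assigned to *H. somni*.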